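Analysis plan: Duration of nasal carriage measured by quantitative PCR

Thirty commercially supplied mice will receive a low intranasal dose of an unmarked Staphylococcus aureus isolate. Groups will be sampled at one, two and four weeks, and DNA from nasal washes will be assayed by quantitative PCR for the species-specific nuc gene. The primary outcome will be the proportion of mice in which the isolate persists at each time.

We will culture part of every wash and spa type the colonies before attributing any PCR signal to our isolate. The nuc assay detects S. aureus regardless of strain. In culture experiments, female BALB/c mice given low-dose JE2 can yield another strain of the same multilocus sequence type and no detectable inoculum. That is reason to check here, since such a substitution would read as persistence.

Each shipment will have nasal and fecal cultures before dosing, and we will try excluding cages with carriers. Separately caged, sham-inoculated mice from that shipment will be followed because screening can miss carriage.

We will sequence the spa repeat region of verified stock, the administered inoculum, baseline and control isolates, and 14 random colonies per positive wash. Fourteen detect a 20% minority about 95% of the time. Shared spa types or missing baseline results will require whole-genome comparison.

Washes positive only by PCR will be reported as unassigned. Persistence will be scored only where colonies match our isolate and its type is absent from baseline cultures and controls.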